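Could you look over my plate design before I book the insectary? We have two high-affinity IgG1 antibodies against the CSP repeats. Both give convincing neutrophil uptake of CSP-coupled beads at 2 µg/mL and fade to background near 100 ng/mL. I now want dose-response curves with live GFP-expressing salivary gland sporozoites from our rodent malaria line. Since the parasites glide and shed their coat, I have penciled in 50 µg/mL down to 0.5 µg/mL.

Move the whole series down, to 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Beads can badly understate potency, and antibodies like yours may opsonize live sporozoites well at a few ng/mL. Dense native CSP might engage antibody and Fc receptors better, although that is unproven. Your draft would probably miss the rising part of the curve, and µg/mL doses can kill parasites directly.

Incubate about 10,000 sporozoites per well with antibody for 25 minutes at 37°C. Add 10,000 neutrophils, centrifuge them together, and incubate for another 25 minutes. Use salivary gland parasites throughout, and fix the volume and count, since antibody can be depleted at these doses.

Include no-antibody wells and, if available, an Fc-silent N297G variant, which should give background uptake. With spare parasites, confirm coating by anti-human IgG staining and check top-dose viability without neutrophils.

This range is extrapolated from limited evidence, so let the first run correct it. Shift lower if uptake is uniformly high, or extend upward, watching viability, if it is still rising. Then tighten the spacing around the midpoint.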